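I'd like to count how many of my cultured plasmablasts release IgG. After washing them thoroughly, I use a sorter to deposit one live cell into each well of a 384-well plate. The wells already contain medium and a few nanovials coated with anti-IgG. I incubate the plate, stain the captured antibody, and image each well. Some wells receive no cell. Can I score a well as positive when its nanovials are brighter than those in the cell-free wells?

Yes, that scoring is appropriate. False positives become a concern when secreting cells are mixed in bulk with capture-coated nanovials, because antibody from one cell can then reach nanovials that hold another. Such loading calls for soluble anti-IgG, which is rinsed off before warming.

Here, each washed cell enters its own well before it meets any capture surface, so it has no neighbor to borrow signal from. Leave out the blocker, which would only compete for your real signal. Set the cutoff from the cell-free wells and count the occupied wells above it.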